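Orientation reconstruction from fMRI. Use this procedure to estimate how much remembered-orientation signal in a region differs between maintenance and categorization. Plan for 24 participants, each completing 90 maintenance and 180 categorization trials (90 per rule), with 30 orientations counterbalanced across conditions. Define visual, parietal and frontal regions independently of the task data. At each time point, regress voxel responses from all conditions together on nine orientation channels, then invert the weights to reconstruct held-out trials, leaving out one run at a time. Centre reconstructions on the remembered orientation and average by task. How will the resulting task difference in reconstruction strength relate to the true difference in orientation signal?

Reconstruction strength responds to how strongly a held-out pattern varies with orientation along the fitted weights. With no orientation-related signal, centred reconstructions would average flat, even if one task evoked more overall activity. Extra test trials improve precision without raising the expected strength.

Categorization supplies two thirds of the training data, so the weights could favour it. If the tasks share a voxel pattern and differ in amplitude, this creates no bias, because both pass through the same linear transformation. With equally strong but different patterns, the advantage is roughly (2 + r)/(1 + 2r), where r is their underlying correlation. That is about 8% at 0.8, and reaches twofold only for unrelated patterns. The same people are remembering the same orientations, so substantial sharing is likely, especially in visual cortex.

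Category signals could also contribute, since category depends on orientation. This matters mainly for a small frontal advantage, where step-like coding at the rule boundaries should be checked.

The measured difference should therefore follow the true difference in direction and approximately in proportion, in model units specific to each region and time point. Pooled training is a sound common yardstick. Refitting with equal trial numbers per task would show whether a small categorization advantage owes anything to the imbalance.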